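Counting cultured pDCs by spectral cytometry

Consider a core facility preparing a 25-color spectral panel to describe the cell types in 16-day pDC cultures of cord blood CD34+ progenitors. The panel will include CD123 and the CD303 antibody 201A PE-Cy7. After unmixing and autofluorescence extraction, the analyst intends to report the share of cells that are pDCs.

Unmixing identifies a dye without revealing why its antibody bound. Insufficiently blocked CD123-intermediate cells bind CD303 antibody largely nonspecifically, so a double-positive gate overcounts pDCs on spectral instruments too.

Human IgG with TruStain FcX suppresses nearly all this binding and leaves CD123-high staining intact. Allow 2.5 µL of each, in 50 µL altogether, 15 minutes at room temperature before staining directly. Run unblocked, routinely blocked and single-blocker aliquots alongside, comparing each CD123 population. Where only intermediate cells lose CD303, report them as negative and build that block into the panel.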